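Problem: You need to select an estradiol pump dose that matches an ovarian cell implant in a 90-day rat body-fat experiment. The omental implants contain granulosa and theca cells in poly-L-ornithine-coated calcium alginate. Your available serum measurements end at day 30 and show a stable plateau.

Action: Track implant estradiol weekly to day 90, then match the pump to that profile. Matching the plateau risks unequal exposure, because estradiol can wane from days 40-60 despite constant progesterone, low gonadotropins, undamaged capsules, living cells and little fibrosis. Verify this locally, since labs differ without explanation and uncoated subcutaneous beads can stay productive for twelve weeks. When only estradiol wanes, investigate the gel ahead of luteinization, staining for mineral. Try strontium-gelled capsules beside calcium ones, as limited evidence suggests they avoid both visible calcification and the loss.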